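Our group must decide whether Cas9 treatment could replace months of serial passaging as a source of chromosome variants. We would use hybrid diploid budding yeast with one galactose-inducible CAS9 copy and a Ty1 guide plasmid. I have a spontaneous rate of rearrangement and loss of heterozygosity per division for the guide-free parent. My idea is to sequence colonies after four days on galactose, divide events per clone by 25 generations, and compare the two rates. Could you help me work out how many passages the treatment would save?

Change the induction before making that comparison. In this yeast, days on galactose kill all but roughly one cell in a thousand, and most survivors have lost CAS9. You cannot tell how many of their 25 generations involved cutting. They average about three alterations, much as after a pulse of a few hours, so dividing by 25 would make cutting look far weaker than a pulse shows it to be.

Here is the plan I would follow.

1. Grow one culture with selection for the guide and without galactose. Plate a sample on glucose as the uninduced control.
2. Transfer the rest to liquid 2% galactose for 2 or 4 hours, and then plate on glucose. Most cells will survive.
3. Pick clones at random from both groups and isolate derivatives that have lost the guide plasmid.
4. Sequence them, scoring events by the same criteria used for your spontaneous rate.
5. Calculate the induced yield as Y = (pulsed events ÷ pulsed clones) − (uninduced events ÷ uninduced clones). Your guide-free parent cannot replace this control. Even without induction, the guide raises loss of a marker inside Ty1 about thirtyfold in haploid budding yeast.
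6. Treat Y as an approximate rate per division, assuming that all induced events arose in one division. Any Cas9 remaining after the pulse could make this rate too high, although Y still describes the yield of one treatment.
7. Divide Y by your spontaneous rate, s, to get the number of ordinary divisions that would give as many events. With g generations per passage, one pulse matches Y ÷ (s × g) passages.

That calculation compares numbers of events, so also look at their types and positions in the same sequence data. If they include the variants your group needs and the saving is worthwhile, replace the passaging with a single pulse.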